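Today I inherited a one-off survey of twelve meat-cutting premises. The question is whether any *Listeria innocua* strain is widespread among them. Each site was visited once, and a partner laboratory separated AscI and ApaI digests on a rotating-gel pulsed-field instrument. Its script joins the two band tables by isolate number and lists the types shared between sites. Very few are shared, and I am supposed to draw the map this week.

The join is what catches my eye, because it may keep only isolates present in both tables. Some *L. innocua* clones give no usable ApaI pattern despite cutting well with AscI, whatever instrument separates the fragments. A clone occupying all twelve premises could be absent from my map.

I will start from the full AscI table, cluster it by Dice and UPGMA at 1.5% tolerance, and attach ApaI results without deleting rows. For each failure, I will request one fresh-plug repeat beside a control that ApaI cuts. If that control works and the plug responds only to AscI, "ApaI non-typeable" becomes part of the type name. Anything never digested gets a separate label.

I cannot assume the limited dairy evidence predicts our failure rate, so I will see whether the gaps follow AscI types or laboratory runs. Then I will recount sites per type, mark one-enzyme matches and have representatives from different premises sequenced, since failing together does not prove identity. With single visits, I can describe distribution but cannot claim persistence.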